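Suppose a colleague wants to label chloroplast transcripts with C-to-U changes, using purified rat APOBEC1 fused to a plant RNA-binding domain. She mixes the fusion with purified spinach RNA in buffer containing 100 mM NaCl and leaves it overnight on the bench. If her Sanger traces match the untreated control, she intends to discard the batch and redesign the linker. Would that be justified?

It would be premature. Purified rat APOBEC1 fusions without cofactors can look dead on Sanger traces at just 75 mM NaCl or 25 °C. That is known for a nanobody fusion, and labs get differing results, so for her construct it is a risk to check.

She should repeat overnight at 37 °C in about 20 mM NaCl, counting salt from the stock, beside 75 and 150 mM reactions, a low-salt one at 25 °C and a no-enzyme control. She should keep the batch, and troubleshoot protein, RNA and primers if warm, low-salt editing also fails.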